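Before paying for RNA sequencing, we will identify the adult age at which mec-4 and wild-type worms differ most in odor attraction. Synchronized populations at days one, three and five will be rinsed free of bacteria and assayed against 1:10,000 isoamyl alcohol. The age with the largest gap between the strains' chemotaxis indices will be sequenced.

A quick ranking could select the wrong age by mistaking delayed departure for weak attraction. Rinsed mec-4 worms clump for roughly 15 minutes and miss the freshest gradient, which excluding origin worms cannot repair. Every group will therefore get 15 minutes to disperse before odorant is added, with azide following 5 minutes later. This timing rests on limited experience, so we will check separation at each age and extend all waits together if necessary. At 2.5 hours, we will calculate (odor − control)/(odor + control) using only worms trapped at the two spots.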